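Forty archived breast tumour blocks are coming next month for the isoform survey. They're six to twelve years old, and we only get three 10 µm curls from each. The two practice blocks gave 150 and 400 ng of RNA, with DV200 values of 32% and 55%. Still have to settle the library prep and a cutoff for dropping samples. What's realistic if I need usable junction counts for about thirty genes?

I'd use random-primed, stranded libraries with UMIs and hybrid capture of your thirty genes. Common junctions in reasonably expressed genes are realistic, but rare isoforms will be patchy in the poorer blocks.

1. Extract all three curls together, soon after cutting, with an FFPE kit and DNase. Measure yield by Qubit and record DV200.
2. Use 50 to 100 ng where available, without further fragmentation or poly(A) selection.
3. Tile probes across all exons, including alternative ones, and start with 5 to 10 million 2 × 100 read pairs per sample.
4. Proceed at DV200 of 30% or more with at least 20 ng. Try samples at 20 to 30% with maximum input, and drop those below 20% unless irreplaceable. Allow for losing perhaps a quarter.
5. Make the final cut per splicing event, requiring about 20 deduplicated informative junction reads for a rough proportion and 100 or more for modest differences.

Order the panel now and take both practice RNAs through sequencing, since the 32% sample will test your cutoff. If duplication is high, more input will help more than deeper sequencing.

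Exome capture is the alternative if the gene list may grow or the panel won't arrive in time. For known junctions and very low yields, use multiplex amplicons under about 100 bp.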